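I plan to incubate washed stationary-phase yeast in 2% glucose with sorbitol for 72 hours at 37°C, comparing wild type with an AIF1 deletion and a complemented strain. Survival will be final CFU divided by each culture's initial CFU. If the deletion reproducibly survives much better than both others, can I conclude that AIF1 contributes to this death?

Most people would ask about a stray second mutation, but your complemented strain covers that.

A subtler issue is the single, saturating challenge, which can produce a full response even with a contributor removed. Strong arsenite similarly hides the androgen receptor's contribution to stress granule formation in cancer cells, probably by overriding it. In yeast, killing plateaus near 10 mM glucose, and 2% (110 mM) can erase about three logs of protection from deletions such as YCA1. Negative results therefore need retesting at the lowest fully killing dose.

But that error requires a difference to go missing, and you are supposing that you see one. AIF1 deletion is also known to protect at both doses. Run the experiment as planned and, given that outcome, report that AIF1 contributes to death in 2% glucose.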